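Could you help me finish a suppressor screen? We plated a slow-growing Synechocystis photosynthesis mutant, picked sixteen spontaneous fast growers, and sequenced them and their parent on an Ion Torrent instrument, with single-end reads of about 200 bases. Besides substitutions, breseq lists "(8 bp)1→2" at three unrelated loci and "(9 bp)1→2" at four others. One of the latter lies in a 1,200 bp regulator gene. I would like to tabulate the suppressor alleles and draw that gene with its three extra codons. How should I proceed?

Hold off on drawing three extra codons, because that gene has probably received a whole insertion sequence (IS). Synechocystis carries active elements, and many ISs duplicate a few target bases as they insert, leaving target, element, target. Your reads cannot span the element, and reads from inside it can map to copies elsewhere. This is probably why breseq sometimes prints the duplication alone and names no element.

1. Flag every short one-to-two-copy call before counting indels. Set aside changes within homopolymers or existing repeats, which usually reflect slippage or, on your instrument, homopolymer errors.
2. Compare the lengths with the target duplications of your strain's elements. If these are unknown, the recurrence of 8 and 9 bp at unrelated loci is your clue. Enter matches as probable IS insertions, including multiples of three.
3. Inspect the raw reads with their clipped portions visible. An insertion gives reads running from each flank into opposite ends of an element. A true tandem duplication gives reads holding both adjacent copies, with unique sequence on either side.
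4. Amplify the regulator, any other important site and at least one 8 bp site, alongside the parent. Use unique flanking primers and enough extension time for several kilobases. An insertion usually adds 0.5–2 kb, occasionally over 3 kb, while a tandem duplication barely moves the band.
5. Sanger-sequence both ends of enlarged products to establish the element's identity, orientation and flanking repeats. Repeat length alone cannot identify it.
6. Calculate mutant length as parental length + element length + one target length. If the element were 950 bp, your locus would be 1,200 + 950 + 9 = 2,159 bp. Draw it between the repeats and call the gene interrupted.
7. Count each duplication and its associated junctions as one event, marked confirmed or inferred.

This reading has had little validation, its error rate is unknown, and software versions may differ, so let your reads and gels decide.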